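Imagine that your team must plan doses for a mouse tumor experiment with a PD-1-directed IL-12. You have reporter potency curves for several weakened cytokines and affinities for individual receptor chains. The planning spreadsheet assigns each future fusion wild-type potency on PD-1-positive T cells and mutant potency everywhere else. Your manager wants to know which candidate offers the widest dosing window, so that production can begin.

Every window in that spreadsheet depends on the antibody restoring full activity. For some mutants it will restore almost none. An antibody can stand in for failed capture, but a cytokine that still grips the cell through IL-12Rβ1 already has an anchor, however badly it binds IL-12Rβ2. So we work through six steps before discussing doses.

First, and most important, measure binding to cells that carry both chains. Use flow cytometry through a shared tag, with no targeting antibody. Begin around 10 pM to 1 µM, make sure wild type plateaus, subtract receptor-negative background, and verify on activated T cells.

Second, promote mutants that have lost most cell binding while retaining high-dose signaling. Look to p40 first. Demote weak mutants that bind normally, which could also lose drug to off-target cells.

Third, build targeted and irrelevant-antibody versions and test reporters with and without PD-1. Let your dilutions span wild-type through untargeted mutant potency. Divide the control EC50 by the targeted EC50. That measured rescue replaces the spreadsheet's assumption, and for a mutant that still binds cells you should expect roughly one.

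Fourth, show that the advantage is absent without PD-1 and falls as free blocking antibody rises.

Fifth, ask whether the fusion acts on the cell it sits on. Combine equal numbers of dyed PD-1-positive and undyed knockout activated T cells. At 30 minutes, only the dyed cells should show more phospho-STAT4 than with control fusion.

Sixth, quantify PD-1 and cytokine receptors with calibration beads and saturating antibodies. If the reporter's ratio differs greatly from that of tumor-infiltrating T cells, your estimate may not transfer.

Remember that the mechanism is an inference from very few designs, which is why we measure rescue for each finalist. Then use the measured potencies to plan dose finding, because tolerability still has to be established in animals.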